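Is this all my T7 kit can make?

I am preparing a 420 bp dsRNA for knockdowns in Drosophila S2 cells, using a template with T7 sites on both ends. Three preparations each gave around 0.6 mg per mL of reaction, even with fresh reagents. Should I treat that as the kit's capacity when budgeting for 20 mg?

Calling that the kit's capacity would blame the reagents for a likely template limit and could inflate your budget severalfold. Polymerases approaching from opposite ends probably hinder one another.

Use back-to-back T7 promoters, each reading outward through its own copy of your target, and keep both copies in the same orientation. Add three terminators after each, linearize the backbone, and treat the product with DNase and RNase T1 before purifying. Terminators with trimming reduce apparent multimers relative to run-off.

Evidence across kits is lacking, so measure a trial batch before budgeting.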